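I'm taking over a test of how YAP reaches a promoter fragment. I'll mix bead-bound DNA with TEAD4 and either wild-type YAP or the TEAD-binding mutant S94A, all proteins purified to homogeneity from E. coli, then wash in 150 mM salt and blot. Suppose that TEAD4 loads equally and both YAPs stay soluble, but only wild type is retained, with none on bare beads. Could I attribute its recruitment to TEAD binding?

I'd be naming a partner on the strength of one mutation. That goes wrong when the altered surface also serves someone else, whose contribution gets counted as the first partner's. In mammary cells, S94A also weakens association with serum response factor, and so loses IL6 and sphere responses that survive TEAD depletion.

But that confusion needs a second partner to be present. My tubes hold only DNA, TEAD4 and YAP, with no cell extract, and YAP has no DNA-binding domain of its own. There is no other factor for it to lose.

I'll run the comparison as written and quantify retained YAP against input. If only wild type stays, I'll conclude that binding to TEAD4 recruits YAP to this fragment in the reconstituted mixture.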